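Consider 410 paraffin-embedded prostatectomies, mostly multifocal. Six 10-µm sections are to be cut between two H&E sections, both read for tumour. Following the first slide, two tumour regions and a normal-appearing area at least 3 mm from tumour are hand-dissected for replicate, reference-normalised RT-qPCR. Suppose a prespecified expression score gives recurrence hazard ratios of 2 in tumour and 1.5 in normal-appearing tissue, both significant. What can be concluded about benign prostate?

Let's start with whether the normal-appearing sample could be reporting hidden tumour, since these glands are mostly multifocal. Six 10-µm sections span just 60 µm, or a few cell diameters. Even a tiny cancer focus is roughly 200 to 500 µm across, so it would almost always reach one of the flanking H&E slides, and we read both. Sideways, we have a 3 mm margin against a hand-dissection error of perhaps 0.5 mm. Tumour boundaries won't shift enough over 60 µm to use up that margin.

Next we ask how much contamination we would need. The log hazard ratios are about 0.69 and 0.41, so, on a common score scale, normal-appearing tissue retains nearly 60% of the tumour effect. For genes differing a few-fold between the tissues, that would take roughly tens of percent tumour RNA in many samples. What could we plausibly miss? A 0.2 mm focus in a 10 mm² dissection is about 0.3% of the area, or perhaps 1% of the RNA if it is especially cellular. That adds only about 4% to a transcript enriched fivefold in tumour. A score dominated by nearly tumour-exclusive transcripts would be more sensitive, but nothing here suggests one, and occasional stray cells are unlikely to generate this association across 410 patients.

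Our 3 mm is measured only within the section, so tumour could lie closer above or below it. That contributes no tumour cells to our sample, although it limits what we can say about how far any effect reaches.

We can therefore conclude that histologically benign tissue from cancer-bearing prostates carries expression information associated with recurrence, apparently more weakly than the tumour does. This is consistent with a field effect. It does not tell us whether the pattern precedes the cancer, responds to it or reflects the host, nor whether it applies to men without cancer.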